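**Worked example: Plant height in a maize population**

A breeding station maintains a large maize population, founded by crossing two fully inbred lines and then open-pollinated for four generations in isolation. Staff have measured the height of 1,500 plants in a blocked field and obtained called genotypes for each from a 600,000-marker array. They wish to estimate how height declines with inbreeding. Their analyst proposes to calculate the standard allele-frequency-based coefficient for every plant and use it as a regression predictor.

The proposed coefficient, F_UNI, understates inbreeding depression when the causal recessives are rare. Chance homozygosity at common markers then behaves as measurement error, reducing the slope to about var(F_ROH)/var(F_UNI) of that obtained with F_ROH, the genome fraction in long runs of homozygosity. This is the reason for preferring F_ROH in outbred human cohorts.

Here, however, the population descends from two inbred lines. Apart from new mutations, every segregating allele began at a frequency of one half, and four generations in a large population will have left almost all of them common. The causal variants are therefore common and well tracked by neighbouring markers. Marker homozygosity is the signal itself, and the analyst's plan is sound.

Remove monomorphic and poorly called markers, run PLINK with `--ibc`, and take the Fhat3 column. Regress height on it with field block as a covariate, and report the slope and its confidence interval as the change per unit inbreeding.

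Evidence on the relative merits of these estimators is mixed, so check the premise by confirming that the segregating markers have frequencies clustered around one half.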